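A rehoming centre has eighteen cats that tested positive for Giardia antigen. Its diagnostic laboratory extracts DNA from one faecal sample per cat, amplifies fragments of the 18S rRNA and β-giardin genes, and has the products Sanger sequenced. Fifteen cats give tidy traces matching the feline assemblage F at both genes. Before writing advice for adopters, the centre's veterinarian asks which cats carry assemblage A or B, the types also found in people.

These fifteen cats carry F, but their zoonotic status is undetermined. A PCR given a mixture may copy one assemblage so preferentially that the other leaves no mark on the trace. The 18S and β-giardin assays both often miss B, so a cat carrying F and B can give exactly these results.

Complete the typing as follows.

1. Test every sample at glutamate dehydrogenase (GDH), however well the first sequences agree. It can reveal B that both other assays overlook, although it often fails to amplify. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable additions.
2. List every assemblage found. Two F results and one B indicate a probable mixture. Repeat surprising results, since contamination or recombination can also cause disagreement.
3. Score "yes" for reliable A or B at any locus. Score "no", meaning none detected, only when assays able to reveal both in mixtures have worked. Leave the rest "undetermined".

Report the zoonotic proportion as a minimum, with the number undetermined. Evidence on these preferences is limited, and they may vary with primers, so check yours using known DNA mixtures.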